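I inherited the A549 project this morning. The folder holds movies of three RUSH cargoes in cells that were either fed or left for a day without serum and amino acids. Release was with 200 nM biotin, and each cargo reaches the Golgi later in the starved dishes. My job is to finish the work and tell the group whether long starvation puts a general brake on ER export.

Three matching cargoes feel persuasive, but every clock started when biotin went in. If starved cells take it up or unhook cargo more slowly, I would get these same movies with normal export.

So I need another way of letting cargo go. I'll use a self-aggregating mutant FKBP fusion, with 50 µM synthetic FKBP ligand in each dish's own medium. For both systems, I'll fit the normalised rise within a Golgi marker to 1 − exp(−kt) and compare half-times, ln(2)/k.

I also need something that was never held back. With SNAP knocked into ERGIC-53, I can compare how steeply new peripheral puncta brighten, remembering that recycling makes this a proxy.

Each assay gets fed, two-hour and 24-hour cells, initially about 20 per condition, with three independent runs. Two hours should show whether I can detect slowing. I can't assume that these cells recover later.

I'll claim a general brake only if all three assays slow. If only RUSH does, I'll call it cargo- or assay-specific. That biotin dose is low, so I would then raise it until the kinetics plateau in each condition, though this check is unproven.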